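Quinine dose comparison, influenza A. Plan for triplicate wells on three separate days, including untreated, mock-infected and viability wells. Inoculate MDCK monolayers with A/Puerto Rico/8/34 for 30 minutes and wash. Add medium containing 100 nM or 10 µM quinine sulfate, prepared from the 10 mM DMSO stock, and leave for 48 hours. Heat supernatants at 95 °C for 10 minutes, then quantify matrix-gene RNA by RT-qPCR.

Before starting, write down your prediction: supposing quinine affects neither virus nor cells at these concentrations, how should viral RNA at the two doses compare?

With quinine inactive, the only systematic difference between the doses is the solvent. Reaching 10 µM from a 10 mM stock is a 1,000-fold dilution, giving 0.1% DMSO, while 100 nM gives 0.001%. A hundredfold mismatch sounds large, but the absolute amount is what counts. MDCK cells routinely tolerate 0.1% DMSO for 48 hours, and it is unlikely to shift influenza yield beyond ordinary well-to-well variation. The smaller amount carried into the RT-qPCR is also far too low to interfere with amplification.

Both sets of wells receive the same inoculum, wash, incubation and heating, so any RNA lost at 95 °C should be lost in the same proportion from each.

I predict essentially equal matrix-gene RNA at 100 nM and 10 µM, with both matching the untreated infected wells. Ct values may scatter by roughly half a cycle to a cycle, but there should be no consistent dose trend across the three days.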